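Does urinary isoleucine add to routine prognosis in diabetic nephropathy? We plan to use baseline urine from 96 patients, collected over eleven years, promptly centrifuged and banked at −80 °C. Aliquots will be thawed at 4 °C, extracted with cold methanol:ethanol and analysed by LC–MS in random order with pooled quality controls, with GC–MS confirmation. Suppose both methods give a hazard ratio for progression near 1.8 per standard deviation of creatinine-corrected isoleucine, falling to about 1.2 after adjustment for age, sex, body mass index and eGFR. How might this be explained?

My first thought is that the oldest samples have spent up to eleven more years in the freezer, and those patients have also had longer to progress. Random run order and pooled controls cannot cancel a change that happened in the tube, and GC–MS would faithfully confirm it. But isoleucine has an unreactive side chain, and both it and creatinine keep well in promptly centrifuged urine at −80 °C. Drift would have to rival the differences between patients, which are often twofold or more, and also track risk. I expect it to be far smaller, and it would not readily explain why clinical adjustment weakens the association.

Next I wonder about the denominator. Dividing by creatinine largely cancels urine dilution, but creatinine output also varies with muscle mass, age and sex, and tends to fall in advanced kidney disease. A frail patient excreting a third less creatinine has a 50% higher ratio for the same isoleucine output. That is large enough to contribute, and both methods share it, although these covariates should absorb some of it.

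Then I look at what adjustment removes, which is about 70% of the log hazard ratio. Baseline eGFR is the obvious candidate, since it strongly predicts progression, and damaged kidneys may also reabsorb amino acids less completely.

So my reading is that urinary isoleucine mostly reflects existing kidney impairment, with some contribution from body composition through creatinine, and adds little demonstrated prognostic information. The remaining 1.2 is imprecise: assuming 30 to 40 events, its interval would be roughly 0.8 to 1.8, so a modest independent effect remains possible. I would add the covariates one at a time to see which drives the fall, then test whether isoleucine improves a model that also includes albuminuria, since that is part of routine prognosis.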